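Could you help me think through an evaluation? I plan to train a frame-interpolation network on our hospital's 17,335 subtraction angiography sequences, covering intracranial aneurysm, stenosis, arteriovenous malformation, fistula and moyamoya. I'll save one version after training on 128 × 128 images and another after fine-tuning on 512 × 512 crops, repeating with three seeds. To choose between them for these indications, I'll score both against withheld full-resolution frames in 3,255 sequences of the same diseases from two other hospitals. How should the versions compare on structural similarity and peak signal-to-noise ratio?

An interpolation network learns how structures and their changes look at the scale it sees in training. If your 128 × 128 images are downsampled frames, small vessels are blurred or lost, and the contrast front advances far fewer pixels between frames than it does at full resolution. If they are small crops, the detail survives but much of the surrounding vascular tree is missing. Either way, fine-tuning on 512 × 512 crops brings training closer to your test conditions. It should help most at vessel edges, in distal branches, and in fine networks such as a nidus or moyamoya collaterals.

The fine-tuned version also receives more training, so you might wonder whether the comparison is fair. That would matter if you wanted to attribute the gain specifically to resolution. You are choosing which of two finished models to use, however, and the better one is better whichever ingredient helped, so it doesn't affect your decision.

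Your test suits that choice. Both versions face the same real frames, from the intended diseases, at hospitals that supplied no training data. Differences in equipment may lower both scores, but there is little reason for them to reverse the order. Blank background will tend to compress the difference in structural similarity, yet paired comparisons across 3,255 sequences should resolve even a small gain, and three seeds will show how it compares with training variability. Calculate the differences per sequence, with confidence intervals clustered by patient.

Expect the version fine-tuned at 512 × 512 to score higher on both measures, probably in all three seeds and at both hospitals. The margin can't be predicted from the design, but it will probably look clearer in peak signal-to-noise ratio, with structural similarity rising slightly from an already high value. With that result, choose the fine-tuned version.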